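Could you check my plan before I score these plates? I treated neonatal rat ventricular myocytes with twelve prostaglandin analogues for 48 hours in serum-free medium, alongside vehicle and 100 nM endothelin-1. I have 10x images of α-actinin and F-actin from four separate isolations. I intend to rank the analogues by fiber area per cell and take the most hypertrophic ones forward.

Go ahead with fiber area. It becomes unreliable in cardiomyocytes made from human induced pluripotent stem cells, where NPPA or NPPB mRNA can rise severalfold with no visible growth, so negatives need a transcript measurement. Your cells come from neonatal rats, in which fiber area follows hypertrophic gene expression.

Apply the same segmentation settings to every well, average the replicate wells, and divide by the vehicle mean from the same isolation. Confirm that endothelin-1 increased fiber area. Then rank the analogues, with confidence intervals based on your four isolations.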